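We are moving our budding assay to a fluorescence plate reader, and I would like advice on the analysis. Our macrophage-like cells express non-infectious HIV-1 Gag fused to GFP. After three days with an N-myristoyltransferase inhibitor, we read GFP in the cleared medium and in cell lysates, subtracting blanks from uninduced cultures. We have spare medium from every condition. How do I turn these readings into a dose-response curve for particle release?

Most people would divide medium fluorescence by medium plus lysate fluorescence and call that budding efficiency. Here, that could make an assembly inhibitor look like an enhancer. GFP glows whether or not Gag is in a particle, and unassembled Gag seems able to escape in soluble form. Supernatant Gag measured as p24 can rise about threefold while particles disappear. That estimate comes from one line, and your fluorescence may change by a different amount.

Build the curve from separated particles instead. Keep only doses that preserve viability, and confirm drug action with a clickable myristate analog. Give the spare medium a 10-minute clearing spin at 3,000 g, save a portion for total fluorescence, and send the remainder through 20% sucrose at around 120,000 g for an hour at 4°C. Blot matching proportions of the pellets for Gag and plot treated over vehicle against dose.

Show total and cellular signals as separate vehicle-normalized curves. A rising total, falling pellet and flat cellular signal indicate failed assembly with soluble release.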